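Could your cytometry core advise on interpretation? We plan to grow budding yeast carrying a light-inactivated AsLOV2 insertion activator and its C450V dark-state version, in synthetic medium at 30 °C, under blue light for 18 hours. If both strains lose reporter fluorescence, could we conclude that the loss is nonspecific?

That inference treats a partly disabled protein as inert, and prolonged stimulation can draw a large response from whatever function remains. Fibroblasts whose p53 is restrained by large T can likewise induce its targets under sustained DNA damage, probably because some p53 gets through.

Your C450V strain might therefore dim by true switching, and you would discard a working tool. In mammalian cells lit overnight, this mutant can keep a twentyfold response. Reports are mixed, and in yeast it is only a suspicion.

Add the activator without AsLOV2, lit and unlit for the same 18 hours. If it holds steady while C450V falls, suspect residual switching. Try Q513L as your dark-state control, accepting it if its background-subtracted dark/light ratio is near one and its signal matches the unlit parent's.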